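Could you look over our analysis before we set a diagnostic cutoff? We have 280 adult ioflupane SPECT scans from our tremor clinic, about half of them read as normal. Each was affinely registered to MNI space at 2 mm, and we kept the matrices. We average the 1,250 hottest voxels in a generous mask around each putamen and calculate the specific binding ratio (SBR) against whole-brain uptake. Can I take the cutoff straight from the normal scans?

First make the voxel count depend on each registration. Striatal volume grows only as intracranial volume^0.4, so enlarging a small head to fit the template leaves its striatum oversized. Your 1,250 voxels then cover just the hottest core, inflating SBR and possibly concealing disease. Large heads read too low.

1. From each native-to-template matrix A, in millimeters with voxel scaling removed, take DET = |det(A[:3,:3])|. Expect values near 1.4, and confirm that smaller heads have larger ones.
2. Average the hottest **N = round(1250 × DET^0.6)** voxels per side, making sure the masks comfortably exceed the largest N.
3. Divide by reference uptake, subtract 1, and classify on the lower side.
4. Only now derive your cutoff, since normal values will be about a tenth lower.

Regress SBR on DET in your normal scans before and after. The upward trend should weaken, though some will remain, and the normal spread should narrow. The exponent comes from whole-striatum MRI in older adults and may undercorrect the putamen. Expect a modest diagnostic gain, mainly in borderline patients.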